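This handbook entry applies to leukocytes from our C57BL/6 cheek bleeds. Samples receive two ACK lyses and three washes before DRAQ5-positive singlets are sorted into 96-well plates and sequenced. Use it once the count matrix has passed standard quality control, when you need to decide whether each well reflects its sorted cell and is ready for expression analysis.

Discarding haemoglobin-positive wells seems natural, but co-sorted red cells can affect roughly 40%. That figure is tentative, so measure yours.

1. Average log(counts per million + 1) over Hba-a1, Hba-a2, Hbb-bs and Hbb-bt per well, because DNA gating misses passengers without nuclei.
2. Define tiers at your histogram's valleys, since peaks shift between runs. Without valleys, keep the score.
3. Retain clear leukocytes with sufficient non-globin reads, because they remain informative.
4. Model tier or score as a covariate, since globin can swallow much of a library.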